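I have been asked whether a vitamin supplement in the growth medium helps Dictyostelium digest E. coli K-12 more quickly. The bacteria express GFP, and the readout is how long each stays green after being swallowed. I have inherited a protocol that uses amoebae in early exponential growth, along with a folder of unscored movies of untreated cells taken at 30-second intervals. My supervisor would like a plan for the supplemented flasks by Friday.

A digestion time can only be visibly shortened if it is reasonably long to begin with. Thinly grown amoebae finish off harmless Klebsiella in 3–5 minutes. If my untreated movies look like that, even a useful supplement would save only a frame or two, so I will score them first.

If they are already slow, I can keep the protocol. Otherwise, my main job is to lengthen the baseline. Crowded growth does that with Klebsiella, but the mechanism is unknown, and I cannot assume it works with E. coli. I will try untreated cultures at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL, then commit to the lowest density where median fluorescence lasts 15–20 minutes and the cells still crawl and eat normally.

The vitamin might alter growth, so I need both doubling times. I will seed each flask at target density / 2^(growth time / doubling time), since a more crowded untreated flask would flatter the supplement.

I will plan eight independent paired runs, following about 30 bacteria per condition in each, and claim any benefit only for the density tested.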